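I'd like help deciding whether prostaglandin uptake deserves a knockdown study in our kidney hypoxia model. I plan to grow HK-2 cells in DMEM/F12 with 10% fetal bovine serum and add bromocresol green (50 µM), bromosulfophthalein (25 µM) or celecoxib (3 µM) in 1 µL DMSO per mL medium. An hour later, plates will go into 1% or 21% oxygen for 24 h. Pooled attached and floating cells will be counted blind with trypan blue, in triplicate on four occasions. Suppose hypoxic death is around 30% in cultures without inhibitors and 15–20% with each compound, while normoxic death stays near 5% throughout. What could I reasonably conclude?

Prostaglandin E2 is made through cyclooxygenase, released, and taken back into cells by the prostaglandin transporter PGT (SLCO2A1). Celecoxib reduces its synthesis by inhibiting COX-2, while bromocresol green and bromosulfophthalein inhibit its uptake. If prostaglandin re-entering the cell contributes to hypoxic death, blocking either step should protect. Trypan blue reports loss of membrane integrity, and pooling floating with attached cells keeps detached dead cells in the count.

All three treatments share DMSO, so could the solvent be the protector? Your 1 µL per mL is 0.1%, a level that cultured lines such as HK-2 generally tolerate with little change in viability. DMSO can scavenge radicals, but substantial protection usually takes higher concentrations, and here it would have to prevent a third to a half of the deaths. That is an unlikely explanation. Give the inhibitor-free wells the same 0.1% as routine practice, and read the difference as an effect of the compounds.

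Provided the reduction holds across the four occasions, which are your independent replicates, you could conclude that each compound partly protects HK-2 cells over 24 hours of hypoxia, without detectable killing in normoxia. Hypoxia adds about 25 percentage points of death above baseline, and the inhibitors cut that to 10–15, so they prevent roughly 40–60% of the excess.

Similar protection from a synthesis inhibitor and two uptake inhibitors supports the idea that COX-2-derived prostaglandins contribute to death after being transported into cells. The dyes also inhibit other organic anion transporters, so assigning the effect to PGT is the job of the knockdown, and this result would justify doing it. Use two independent siRNAs against SLCO2A1 and a non-targeting control. If PGT is responsible, knockdown should lower hypoxic death towards 15–20% and leave the dyes little further protection to add.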